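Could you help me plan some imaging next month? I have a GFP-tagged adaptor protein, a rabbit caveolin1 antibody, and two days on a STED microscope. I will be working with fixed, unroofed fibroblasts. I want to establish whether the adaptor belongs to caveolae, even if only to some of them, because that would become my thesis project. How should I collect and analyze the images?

The usual approach counts overlapping caveolin1 spots, but a partial count cannot establish residence. In your preparation, tagged EHBP1, a real caveolar protein, overlaps around one in five, and one overexpressed dynamin2 mutant does nearly as well despite chiefly marking clathrin sites.

Stain clathrin too. Across several cells, score several hundred caveolae distant from it, initially 150 nm between edges. Compare them with caveola-free patches of the same size and distance.

Commit your thesis only if caveolae clearly win and endogenous staining with correlative platinum replica electron microscopy then confirms the location.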